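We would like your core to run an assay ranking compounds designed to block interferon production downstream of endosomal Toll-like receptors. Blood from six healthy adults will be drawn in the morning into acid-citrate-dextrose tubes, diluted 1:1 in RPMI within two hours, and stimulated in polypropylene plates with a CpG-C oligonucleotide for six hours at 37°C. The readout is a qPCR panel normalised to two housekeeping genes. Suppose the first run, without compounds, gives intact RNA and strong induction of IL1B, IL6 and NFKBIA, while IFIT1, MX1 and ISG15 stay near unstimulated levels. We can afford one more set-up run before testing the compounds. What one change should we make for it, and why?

Intact RNA and strong induction of IL1B, IL6 and NFKBIA would tell me that the cells survived, responded to something and were measured properly. Three interferon-stimulated genes staying flat together points to a lack of interferon, since three failed primer pairs are unlikely and a normalisation error would shift the whole panel.

Timing is my first suspect, because these genes need interferon to be made, secreted and sensed. However, six hours should allow at least a clear start, and a longer incubation adds deterioration and secondary signalling. A two-hour delay before dilution is modest, polypropylene is suitable, and six healthy donors are unlikely all to be poor responders.

The anticoagulant deserves more thought. Citrate lowers free calcium and pH, which could weaken the response, although the inflammatory genes show that signalling is not generally disabled. Heparin is the obvious substitute, but it is a polyanion that can compete with oligonucleotide uptake, so I could spend the last run exchanging one problem for another.

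That brings me to the stimulus. CpG-C is a good interferon inducer in isolated mononuclear cells, but it must reach the right endosomes in rare plasmacytoid dendritic cells. Here it faces nearly half-strength plasma, whose proteins bind phosphorothioate DNA, and a great excess of other cells. The inflammatory signal could come from B cells or indirect monocyte activation without those dendritic cells being adequately triggered, although results differ between labs on whether CpG-C fails to induce interferon in whole blood. More oligonucleotide might simply amplify that imbalance.

The compounds are meant to act downstream of endosomal Toll-like receptors, so the assay need not depend on TLR9. A small, membrane-permeant agonist avoids the delivery problem and reaches the shared interferon machinery through TLR7.

I would replace the CpG-C with R848 at about 1 µM and leave the tubes, dilution and timing unchanged. My one check would be that IFIT1, MX1 and ISG15 rise clearly above each donor's unstimulated control before any compounds are committed. I am fairly confident that this will give a usable interferon window, though less sure that poor delivery explains the CpG failure, and the resulting ranking would apply to TLR7/8 signalling.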